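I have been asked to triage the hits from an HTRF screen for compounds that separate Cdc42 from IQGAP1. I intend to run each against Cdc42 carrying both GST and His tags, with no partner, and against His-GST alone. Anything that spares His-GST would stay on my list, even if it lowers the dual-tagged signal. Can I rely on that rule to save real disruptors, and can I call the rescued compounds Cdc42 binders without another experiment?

Yes, it saves real disruptors. Some compounds that reduce native Cdc42–IQGAP1 co-immunoprecipitation lower the dual-tagged signal while sparing His-GST, so the dual-tagged control alone would cost me them. Calling them binders takes more, since aggregated or unfolded Cdc42 could look identical.

I will titrate hits against both controls, each at 100 nM with matching antibodies and buffer, and drop those that lower His-GST at similar doses. The rest stay. Those lowering only dual-tagged Cdc42 go into a binding assay comparing GST-free Cdc42 with an unrelated, identically tagged and labelled protein.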